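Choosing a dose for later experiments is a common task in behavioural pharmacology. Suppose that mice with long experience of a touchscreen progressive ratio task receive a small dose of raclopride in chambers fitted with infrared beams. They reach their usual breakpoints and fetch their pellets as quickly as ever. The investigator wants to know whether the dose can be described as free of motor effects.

Calling this dose free of motor effects would mistake intact performance for intact movement. Touching the screen and fetching pellets are practised, cued actions, which can withstand dopamine blockade that already reduces spontaneous activity. Predict and assess that activity separately. Divide each beam's count by session duration, then compare front and rear rates with the same animals' vehicle rates. If both fall, the dose is active and may be suppressing movement, however normal the latencies. This ordering rests on limited evidence, so check it at each dose and delay.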